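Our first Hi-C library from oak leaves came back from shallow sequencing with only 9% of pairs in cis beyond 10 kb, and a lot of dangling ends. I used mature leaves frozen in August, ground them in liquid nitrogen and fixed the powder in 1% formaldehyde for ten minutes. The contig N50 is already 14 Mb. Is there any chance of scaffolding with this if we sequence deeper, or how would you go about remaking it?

Yes, there is a good chance. That library is weak, but with a 14 Mb N50 and an oak genome of roughly 800 Mb, you need relatively few joins to reach twelve chromosomes.

First check whether the 9% refers to all pairs or only mapped, deduplicated ones, and estimate complexity with preseq. If complexity holds, 200 million pairs would give up to 18 million long-range cis contacts, which is often enough. Run YaHS on purged contigs and inspect the map in Juicebox. I'd remake it if projected duplication is high or trans pairs dominate as uniform noise.

Dangling ends point to poor ligation or incomplete removal of biotin from unligated ends, probably aggravated by the tannins and polysaccharides in August leaves. I would change these things, in order:

1. Use 1 to 2 g of young, expanding leaves, ideally kept dark for 48 hours. Late winter twigs from the same tree can be forced indoors.
2. Vacuum infiltrate fresh, cut leaves with 2% formaldehyde for 15 to 20 minutes, then quench with 0.125 to 0.2 M glycine before grinding. If you only have frozen leaves, isolate nuclei first and fix those.
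3. Isolate nuclei cold with 1 to 2% PVP, fresh mercaptoethanol and about 0.5% Triton X-100. Filter and wash until the pellet is pale, adding a Percoll cushion if it stays dirty.
4. Run decrosslinked undigested, digested and ligated aliquots on a gel. A smear before digestion means degradation, little digestion suggests dirty nuclei, and no upward shift after ligation implicates fill-in or ligation.
5. Ligate for four hours to overnight at 16 °C with fresh ATP-containing buffer, then remove unligated biotin with T4 DNA polymerase before pull-down.

Test the new library with a few million pairs, aiming for at least 20 to 25% of unique pairs in cis beyond 10 kb. If clean nuclei still perform poorly, try a commercial kit with a plant protocol, such as Arima or Phase Genomics.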